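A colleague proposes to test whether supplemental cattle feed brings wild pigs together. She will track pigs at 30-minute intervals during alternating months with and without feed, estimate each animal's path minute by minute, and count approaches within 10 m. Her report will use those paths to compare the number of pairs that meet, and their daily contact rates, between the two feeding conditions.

The plan needs one addition, which is to retain contact rates from the unprocessed fixes. Her two outcomes need not respond to interpolation in the same way. There is at least one wild pig population in which it increases the number of pairs while depressing rates among some group-mates. If such losses occur here and differ between feeding conditions, they could exaggerate or conceal the effect of feed.

Within each condition, she should score a half-hour as a contact when any predicted minute qualifies, then sort the pairs into new, vanished, higher and lower relative to the raw rates. A rising total would not show that every pair kept its contacts.

She should next recalculate a few frequently meeting pairs that decline, giving both methods the same fixes, timestamps, distance limit, time tolerance and daily denominator. If virtually all raw contacts reappear in their windows, she can proceed with consistently scored interpolated rates. I recommend approval on the condition that, wherever losses persist, she reports the feeding effect calculated both ways.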